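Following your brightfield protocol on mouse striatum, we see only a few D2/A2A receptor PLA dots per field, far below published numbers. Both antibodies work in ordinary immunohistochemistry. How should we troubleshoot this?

My first suspect is limited epitope access from fixation or retrieval. PLA needs both antibodies bound at the same site, so two adequate stains can give very few dots, especially if each was optimised under different conditions. I'd work through these in order:

1. Stain adjacent sections for each receptor using exactly the PLA pretreatment and diluent. Both should be strong in striatum and weak in cortex. If either is poor, compare retrieval in citrate at pH 6 and Tris-EDTA at pH 9, for about 20 minutes at 95 °C. For new tissue, limit post-fixation to overnight.

2. Titrate the primaries, trying your IHC concentration and two and four times that, overnight at 4 °C. Check that the probes match the host species and that both epitopes lie on the same side of the membrane.

3. Check the enzyme steps. Add enzymes just before use, drain off wash buffer without letting sections dry, and keep the humid chamber at a true 37 °C. Allow the full two hours for brightfield amplification.

4. Check development. Use fresh substrate, keep azide away from the HRP step, and lighten the counterstain, which easily hides small dots. Use the recommended mountant, since some dissolve the product.

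The quickest way to separate these is a single-receptor PLA, using the A2A primary with both PLUS and MINUS probes against its species, and the same for D2. Each should give dense striatal dots. If both fail despite good staining, suspect the detection reagents. If one fails, work on that antibody and its probes. If both work, suspect the pairing and try a published antibody pair.

Keep primary omission controls and, ideally, knockout tissue as you optimise, since a mouse primary on mouse brain can add false dots. Also check how the published counts were made, because confocal stacks yield more than a single brightfield plane. If brightfield stays sparse, try fluorescent detection on adjacent sections.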